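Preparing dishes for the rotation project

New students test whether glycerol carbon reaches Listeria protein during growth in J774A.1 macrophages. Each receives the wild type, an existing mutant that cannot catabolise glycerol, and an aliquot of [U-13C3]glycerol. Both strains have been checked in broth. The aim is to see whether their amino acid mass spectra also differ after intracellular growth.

1. Culture the macrophages with glucose beforehand so that they start healthy.
2. Wash at infection and change to glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine. Retaining even 2.5 mM glucose can leave host and bacteria unlabelled, making the wild type resemble the mutant.
3. Exclude glucose from every later feed. Evidence is sparse on how little interferes, so confirm delivery by checking host and wild-type labelling.
4. End the incubation at about six hours, because extended glucose deprivation injures the macrophages.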